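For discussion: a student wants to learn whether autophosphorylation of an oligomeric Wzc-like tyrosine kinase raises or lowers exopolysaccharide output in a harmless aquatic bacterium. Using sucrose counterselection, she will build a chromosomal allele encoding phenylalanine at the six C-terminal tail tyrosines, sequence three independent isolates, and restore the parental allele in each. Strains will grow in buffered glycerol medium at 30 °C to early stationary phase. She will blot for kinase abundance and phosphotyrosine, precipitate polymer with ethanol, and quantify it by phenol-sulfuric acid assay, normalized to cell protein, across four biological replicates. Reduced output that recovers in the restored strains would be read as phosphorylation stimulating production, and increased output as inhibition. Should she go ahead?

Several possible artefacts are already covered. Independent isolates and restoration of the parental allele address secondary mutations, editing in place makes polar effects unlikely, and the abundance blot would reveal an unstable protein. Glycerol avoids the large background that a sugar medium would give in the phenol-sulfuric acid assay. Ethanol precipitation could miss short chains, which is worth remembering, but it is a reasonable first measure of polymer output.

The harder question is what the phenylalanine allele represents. It stands for unphosphorylated protein only if the tyrosine hydroxyls do nothing except accept phosphate. In Wzc-like oligomers, unphosphorylated tails bind neighbouring subunits, and phosphorylation breaks those contacts. If binding uses a hydroxyl, phenylalanine could break them too. The mutant would then behave as though phosphorylated while blotting as unphosphorylated, so reduced output could actually mean that phosphorylation inhibits production. Restoring the allele would rescue it either way.

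Because the inference could be reversed, she should not proceed as planned. She should keep the tyrosines and inactivate the kinase with a Walker A lysine-to-alanine change, then add a phosphatase deletion alone and in combination. If the dead kinase makes more polymer and the phosphatase mutant less, phosphorylation inhibits, and the opposite pattern means it stimulates. The double mutant should match the dead kinase and lack phosphotyrosine.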